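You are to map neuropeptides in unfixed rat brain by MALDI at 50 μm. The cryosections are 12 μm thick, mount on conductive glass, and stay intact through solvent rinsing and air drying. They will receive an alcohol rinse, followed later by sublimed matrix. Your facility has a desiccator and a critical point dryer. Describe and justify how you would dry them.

Evaporating a rinse from unfixed tissue raises the question of mechanical damage, because liquid receding into pores loads their walls. This probably accounts for the cracks that disrupt peptide images of planarian sections, for which supercritical CO₂ drying is preferable.

Cracking, however, requires a tissue too weak to bear the load. These brain sections tolerate both rinsing and air drying, so although the stress is present, there is no damage for a critical point dryer to prevent.

I would drain off the rinse, leave the slides in the desiccator until dry, and then sublime the matrix and image them in the ordinary way.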